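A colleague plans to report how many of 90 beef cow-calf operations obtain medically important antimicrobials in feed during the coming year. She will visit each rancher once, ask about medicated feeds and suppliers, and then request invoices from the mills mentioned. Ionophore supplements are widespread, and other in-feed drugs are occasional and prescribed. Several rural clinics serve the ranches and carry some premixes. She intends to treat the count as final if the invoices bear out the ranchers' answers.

**Review.** The invoices and visits should stay, but their agreement cannot make the count final. A rancher who buys premix at a clinic leaves no trace of it at a mill, and a single interview can miss the same ranch. Why interviews miss such buyers is unknown, though a visit obviously cannot capture purchases made afterward. Because the ranchers supply the names of the mills, her two sources also depend on each other.

The resulting undercount is known in Québec dairy herds, where all medicated feed requires a prescription. Whether beef operations under her supply rules share it is unsettled, so she should build in this check.

1. She should identify every clinic serving each ranch and collect its prescriptions and premix sales. The request must cover handwritten prescriptions and those issued earlier that are still valid.
2. She should assign each prescription to a mill delivery, a clinic sale or no purchase. Some are never filled, but she can conclude that only after seeing the clinic's sales.
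3. She should look for the prescription behind each delivery. A delivery without a valid one still counts.
4. She should count each ranch with a purchase or reported use in any source, and list unfilled prescriptions separately. Her report should say "obtained", since a sale doesn't show that cattle ate the drug.
5. She should compare sources ranch by ranch for medically important drugs alone. Including the ionophores would conceal a gap.

Asking specifically about outbreak treatments and clinic products mixed into feed or milk is worth trying at the visits, but she shouldn't rely on it to recover missing ranches.

I recommend proceeding with the clinic records added. Any extra buyers go into the count, and she should then keep collecting those records. If complete records show none, clinic sales aren't biasing that year's figure. Without the records, she must present it as a minimum.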